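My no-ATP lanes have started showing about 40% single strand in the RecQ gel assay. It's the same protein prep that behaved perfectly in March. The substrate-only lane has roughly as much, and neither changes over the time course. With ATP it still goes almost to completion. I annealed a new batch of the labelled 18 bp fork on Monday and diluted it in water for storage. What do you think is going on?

Your new substrate has most likely come apart because it was diluted in water. An 18 bp fork at nanomolar concentration is unstable without salt and reanneals very slowly. The same amount of single strand in the substrate-only lane, with no change over time, clears the protein.

Make a fresh batch:

- Mix about 1 µM labelled strand with a 1.2 to 1.5-fold excess of unlabelled partner in 10 mM Tris pH 7.5 to 8, 100 mM NaCl and 1 mM EDTA.
- Heat to 95 °C for 5 minutes and cool to room temperature over a couple of hours.
- Store concentrated aliquots at 4 °C or frozen, and make working dilutions on the day in buffer containing at least 50 mM salt.

Before using any enzyme, run the new batch beside Monday's dilution, a boiled marker and, if you kept any, Monday's undiluted stock. If only the water dilution is bad, you have your answer. If the undiluted stock is also 40% single strand, you probably had too little unlabelled partner, so recheck both oligos by A260 and anneal a small series of ratios. Should free strand persist, gel-purify the fork.

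Aim for under 5 to 10% single strand, and repeat any of this week's experiments you need numbers from, since free strand can compete for RecQ.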